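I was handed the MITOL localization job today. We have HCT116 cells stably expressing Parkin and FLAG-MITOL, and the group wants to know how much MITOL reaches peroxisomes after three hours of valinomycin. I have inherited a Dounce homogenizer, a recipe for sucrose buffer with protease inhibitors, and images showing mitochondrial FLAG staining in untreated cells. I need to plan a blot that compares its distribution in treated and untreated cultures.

My first instinct is to expect at least 90% of the untreated signal in the pellet, given four transmembrane segments. That is unsafe. Tagged MITOL can look mitochondrial in cells and still turn up substantially in the cytosolic fraction. I would then undercount the mitochondrial share, and there is no fixed loss I could correct for.

The main change belongs in the buffer. The ATPase p97/VCP may go on extracting MITOL after lysis, and protease inhibitors will not touch that. I will add NMS-873, starting at 10 µM. It must stay out of the culture medium, or I will block the movement I was asked to measure.

I will split each harvest between inhibitor buffer and vehicle buffer and homogenize promptly on ice. Once the nuclei are gone, I will save some input, collect a mitochondria-rich pellet at 3,000 × g (P1), and spin the remainder at 100,000 × g for a peroxisome-rich pellet (P2). I will keep the last supernatant (S).

Everything gets loaded in equal cell equivalents and probed for FLAG, TOM20, PMP70 and LDH. P2 should have almost no TOM20. P1 will contain some peroxisomes, so I can only describe these fractions as enriched.

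After checking that P1 + P2 + S matches the input, I will calculate the released share as S / (P1 + P2 + S). Separately, P2 / (P1 + P2) gives the peroxisome-rich share of pelleted MITOL for comparing treatments.

If NMS-873 reduces the released share, detachment in the tube is likely. Otherwise I will vary the dose and let homogenate aliquots stand for different times to see whether release grows. I need those controls because neither the mechanism nor the drug's benefit apart from the spins is established. Some soluble signal could also be real, so I will image both conditions, ideally with an endogenous tag.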